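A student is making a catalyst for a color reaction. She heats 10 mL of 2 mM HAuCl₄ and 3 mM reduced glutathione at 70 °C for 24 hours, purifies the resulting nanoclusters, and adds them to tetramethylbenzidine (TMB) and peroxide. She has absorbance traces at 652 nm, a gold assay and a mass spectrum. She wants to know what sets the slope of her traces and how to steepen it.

Absorbance follows A = εlc, where ε is absorptivity, l is path length and c is the concentration of oxidized TMB. Early on, with substrates in excess, c rises at the background rate plus k[Au], where k is activity per unit gold. Therefore:

k = (initial slope − blank slope) / (εl[Au]).

With assay conditions and gold concentration fixed, a steeper slope requires a better catalyst. Here the algebra needs an empirical fact: k depends strongly on the pH during cluster growth. Her acidic reagents put that near 2, whereas growth near 10 gives roughly 30 times the activity. Mass and ligand content barely change, so her spectrum cannot reveal the shortfall.

Her flask holds 20 µmol of gold, and reaching pH 10 takes about seven equivalents of base. She should therefore add 140 µL of 1 M NaOH to a fresh mixture and confirm the pH before heating. The TMB assay stays near pH 3, because neutrality slows it.

The evidence is limited and the mechanism unproven, so she should measure k for both preparations side by side.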